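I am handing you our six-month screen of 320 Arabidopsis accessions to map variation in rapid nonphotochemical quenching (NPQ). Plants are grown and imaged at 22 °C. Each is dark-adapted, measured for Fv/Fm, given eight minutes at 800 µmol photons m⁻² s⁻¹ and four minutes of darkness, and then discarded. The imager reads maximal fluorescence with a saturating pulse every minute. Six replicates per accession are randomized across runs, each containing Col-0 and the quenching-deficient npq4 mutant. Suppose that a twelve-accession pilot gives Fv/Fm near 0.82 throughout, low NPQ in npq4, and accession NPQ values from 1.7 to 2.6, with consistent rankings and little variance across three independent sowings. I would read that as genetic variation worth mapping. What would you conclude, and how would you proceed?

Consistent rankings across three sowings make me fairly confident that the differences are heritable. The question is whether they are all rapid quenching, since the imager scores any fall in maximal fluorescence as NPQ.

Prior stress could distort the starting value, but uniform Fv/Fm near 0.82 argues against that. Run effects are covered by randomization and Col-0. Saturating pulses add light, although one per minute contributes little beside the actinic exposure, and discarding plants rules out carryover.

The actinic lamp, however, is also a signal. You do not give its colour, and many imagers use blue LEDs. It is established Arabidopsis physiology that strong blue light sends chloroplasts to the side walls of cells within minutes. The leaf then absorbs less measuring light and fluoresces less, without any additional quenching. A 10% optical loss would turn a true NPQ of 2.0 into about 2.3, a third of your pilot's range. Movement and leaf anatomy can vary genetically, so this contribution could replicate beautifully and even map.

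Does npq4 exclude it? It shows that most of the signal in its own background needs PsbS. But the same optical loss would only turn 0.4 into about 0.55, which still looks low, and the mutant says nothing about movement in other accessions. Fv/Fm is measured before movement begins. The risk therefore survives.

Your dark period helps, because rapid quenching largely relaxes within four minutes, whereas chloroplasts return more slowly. That difference in speed is what you need. The last pulse in the light and a pulse two minutes into darkness see nearly the same chloroplast arrangement, so an optical loss largely cancels in their ratio. Photoinhibition also changes little over that interval. Your protocol therefore already records the rapidly reversible component for every plant, whatever the lamp colour, and you do not have to identify the slow remainder to map it.

The sizes are reassuring too. Even a 10% optical loss in some accessions and none in others would explain only about a third of the spread, so movement is unlikely to be its main source. As for injury from the measurement, each plant receives only about a dozen pulses, once, at 22 °C, where carbon fixation and repair work normally. That is an ordinary induction assay with little opportunity for damage to accumulate.

I agree that the range of 1.7 to 2.6 very probably reflects genetic variation worth mapping. I would start all 320 accessions as designed, with six randomized replicates, a pulse every minute, and Col-0 and npq4 in every run. In the analysis I would include run as a factor and report the rapidly relaxing component alongside total NPQ.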